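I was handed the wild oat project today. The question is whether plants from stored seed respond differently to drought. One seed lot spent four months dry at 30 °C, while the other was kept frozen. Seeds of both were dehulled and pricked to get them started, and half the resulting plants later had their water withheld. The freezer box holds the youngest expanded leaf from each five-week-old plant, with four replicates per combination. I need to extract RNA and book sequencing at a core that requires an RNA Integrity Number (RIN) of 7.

The four warm months make me stop and ask whether one lot needs a different quality forecast. That matters when RNA comes from the seeds themselves, imbibed but not yet germinated. Afterripened seeds can then run about two RIN units below dormant ones despite germinating fully, and a threshold of 7 can wipe out one side of the comparison.

My tubes, though, contain leaves from five-week-old plants. Their RNA was made by growing tissue long after storage ended. It never sat in the warm seed, so I have no reason to subtract two units or negotiate a lower limit. I will run this as an ordinary leaf experiment.

1. I will spread both seed lots and both watering treatments across extraction batches, so that a bad day at the bench cannot imitate a biological effect.

2. I will keep the leaves frozen through grinding, extract with our normal plant protocol, and treat with DNase.

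3. I will measure concentration, purity and RIN, with the same expectation for both lots. I will also look at the traces, because chloroplast ribosomal RNA adds peaks that can lower the score of intact leaf RNA.

4. I will keep the core's requirement of 7. If a sample is degraded, I will check my handling and extract again from spare tissue. The storage history of its seed is no reason to excuse it.

5. I will order the same standard library preparation for all sixteen samples and balance the groups across library batches.

6. When the reads arrive, I will check mapping rates, coverage and replicate clustering, then fit seed lot, watering and their interaction. The interaction tells me whether the drought response differs between lots.

I can book the standard service now and begin extracting tomorrow.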